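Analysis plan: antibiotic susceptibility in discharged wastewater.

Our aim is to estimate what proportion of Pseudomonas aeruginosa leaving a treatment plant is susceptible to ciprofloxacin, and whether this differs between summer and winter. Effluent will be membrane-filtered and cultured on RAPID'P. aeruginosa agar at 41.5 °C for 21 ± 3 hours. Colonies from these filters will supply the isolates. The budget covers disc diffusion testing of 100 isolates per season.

The isolates come from effluent membranes, where most P. aeruginosa look brownish and plain blue or green colonies are usually something else. Selecting by the advertised colour would make our susceptibility estimate largely describe other species. We will therefore take about 150 colonies per season across brown, green, blue and blended shades, and subculture them directly on the same agar under identical conditions. About a quarter should fail, cheaply removing contaminants while sparing nearly all targets. Only isolates that regrow in these shades and are confirmed by MALDI-TOF will enter the seasonal comparison.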